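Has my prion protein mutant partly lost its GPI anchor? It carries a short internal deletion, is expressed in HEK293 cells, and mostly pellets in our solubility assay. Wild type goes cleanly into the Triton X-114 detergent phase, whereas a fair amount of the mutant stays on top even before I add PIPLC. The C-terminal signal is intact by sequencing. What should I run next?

People usually digest the native detergent phase, which overlooks anchored aggregates stranded on top, their lipid probably hidden. Start instead by adding an equal volume of 6 M guanidine to your lysate. After 45 minutes, dilute roughly sixfold with Triton X-114 buffer. Hold back the PIPLC, since 0.5 M guanidine can give a false negative. Separate, remove the top completely, and bring the 50 µL bottom to 600 µL. Now digest and separate again, comparing detergent signal against a no-enzyme tube. These conditions are lightly tested, so confirm that identically treated wild type shifts.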